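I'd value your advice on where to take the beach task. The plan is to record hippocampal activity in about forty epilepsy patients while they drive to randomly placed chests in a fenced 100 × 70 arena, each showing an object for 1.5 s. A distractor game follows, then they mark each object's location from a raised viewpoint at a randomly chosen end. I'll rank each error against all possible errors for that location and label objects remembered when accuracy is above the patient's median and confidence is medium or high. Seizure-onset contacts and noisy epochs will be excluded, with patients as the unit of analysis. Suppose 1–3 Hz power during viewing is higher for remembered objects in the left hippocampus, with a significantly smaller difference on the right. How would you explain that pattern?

The task sorts activity recorded during viewing by what the patient later remembers. Ranking each error against all possible errors puts locations on a common chance scale, so a central chest earns no advantage just because large misses are impossible there. The median split adjusts for each patient's ability, and requiring confidence removes many lucky guesses. The contrast is therefore mainly between stronger and weaker encoding of an object with its place.

Could easy locations be producing the difference instead? Chests near the test viewpoint may be easier to mark, but that end is chosen at random and revealed only afterwards, so it cannot influence power during viewing. It mostly adds noise to the labels. The fence could be a useful landmark, and hippocampal activity can vary near boundaries. To explain your result, though, fence proximity would have to sort the trials strongly and also raise 1–3 Hz power more on the left, regardless of memory. With randomly placed chests, both categories should contain a broad mix of locations. Even a split of 60% versus 40% near the fence would carry only a fifth of any boundary effect into your contrast, so that effect would need to be roughly five times your memory difference. That seems unlikely.

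I would explain the pattern as a left-lateralized subsequent memory effect, in which greater low-theta power accompanies successful binding of objects to locations. Human hippocampal theta is often slower than rodent theta, so the band makes sense. The left bias fits that side's role in episodic and associative memory, perhaps helped by the objects being nameable. Because you tested the hemispheric difference directly across patients, you can claim the asymmetry, although the right side may still contribute and the relationship is correlational. Next I would compare viewing with driving, to see whether the right hippocampus is more engaged by navigation.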